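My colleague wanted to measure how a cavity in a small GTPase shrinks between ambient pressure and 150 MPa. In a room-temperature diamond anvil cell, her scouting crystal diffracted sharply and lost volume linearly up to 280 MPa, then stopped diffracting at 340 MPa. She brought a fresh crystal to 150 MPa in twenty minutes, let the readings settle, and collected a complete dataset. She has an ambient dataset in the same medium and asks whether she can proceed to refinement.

Her procedure is sound, and she can refine these data. A direct ramp becomes a concern when the target lies beyond a conformational transition that destroys diffraction, possibly because molecules switch out of step with their neighbors. In that situation, an overnight hold well below the transition may let the crystal survive the crossing.

Her target of 150 MPa is less than half the failure pressure and sits comfortably within the linear part of the volume curve. The crystal used for collection never approached whatever happens at 340 MPa, so repeating the experiment with a night's incubation would only use up beamtime. Waiting for stable readings was enough.

She should process both datasets consistently, refine them with the same protocol to a common resolution limit, and calculate cavity volumes with the same probe radius. Her ambient reference is suitable because sharing a medium keeps solvent effects from being mistaken for pressure effects. She can then report the change in cavity size, judging it against the coordinate uncertainty of the two models.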